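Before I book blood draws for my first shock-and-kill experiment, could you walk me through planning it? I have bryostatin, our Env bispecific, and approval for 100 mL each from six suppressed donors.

Book one donor as a pilot before the other five. Expect 15 to 30 million CD4s per 100 mL, enough for four arms: vehicle, bispecific alone, bryostatin plus control bispecific, and bryostatin plus Env bispecific.

- Confirm beforehand that the bispecific kills Env-positive targets.
- Isolate CD4s and autologous effectors (CD8s for a CD3 engager) under approved containment, keeping antiretrovirals in throughout.
- Pulse CD4s overnight with 10 nM bryostatin, then wash, since it can impair effectors.
- Plate three to six million-cell wells per arm, with effectors at 1:1 if yields allow, and treat for three days.
- Remove effectors, wash, rest two days, restimulate every arm with CD3/CD28, and measure supernatant HIV RNA three to five days later.

Proceed if the bryostatin control stays comfortably quantifiable. Otherwise, lengthen the rest or drop the bispecific-alone arm.

Bryostatin itself may lower restimulated RNA in some donors, masking killing. Compare its control with vehicle in all six, adding bryostatin alone if cells allow. Where RNA drops beyond replicate noise, report a null bispecific result as inconclusive.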